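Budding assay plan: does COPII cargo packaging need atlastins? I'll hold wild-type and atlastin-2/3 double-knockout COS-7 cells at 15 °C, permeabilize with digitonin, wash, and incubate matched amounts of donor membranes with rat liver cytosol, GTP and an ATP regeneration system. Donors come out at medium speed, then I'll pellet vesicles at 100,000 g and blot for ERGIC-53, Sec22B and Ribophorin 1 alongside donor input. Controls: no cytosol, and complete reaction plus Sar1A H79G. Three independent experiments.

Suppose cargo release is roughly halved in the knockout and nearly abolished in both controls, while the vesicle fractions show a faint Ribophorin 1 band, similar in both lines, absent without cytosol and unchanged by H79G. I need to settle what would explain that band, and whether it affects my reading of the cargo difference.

Ribophorin 1 can enter your reaction from the donor cells or the liver cytosol. Donor ER could fragment and escape the medium-speed spin, but simple mechanical shedding should also occur without cytosol. COPII-dependent release should fall with H79G. Cytosol-stimulated fragmentation remains possible, but liver is rich in rough ER, and any residual microsomes in the cytosol would stay in the first supernatant and pellet with your vesicles. That predicts your whole pattern, including equal signal in both lines.

Those microsomes could also carry ERGIC-53 and Sec22B. However, the H79G reaction contains the same cytosol and has almost no cargo signal, so this contribution is small. An equal background would, if anything, slightly understate the knockout defect.

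The band most likely comes from the rat liver cytosol, so don't interpret it as ER release from your cells. Confirm this by processing a complete reaction without donors, and preclear the cytosol at 100,000 g or above if the band appears. Your cargo reading holds: after subtracting the H79G background and normalising each cargo to its donor input, COPII-dependent release is roughly halved without atlastin-2/3. Atlastins therefore support efficient export, although this need not reflect a direct role in packaging.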